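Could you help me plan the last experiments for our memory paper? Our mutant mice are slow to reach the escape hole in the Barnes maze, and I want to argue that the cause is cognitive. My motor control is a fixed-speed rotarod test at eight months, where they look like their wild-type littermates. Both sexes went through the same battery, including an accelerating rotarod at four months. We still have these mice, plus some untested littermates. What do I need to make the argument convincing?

Keep those untested littermates off the rod for now, because they are your best motor control. Your argument needs preserved coordination, but latency to fall also reflects learned skill. A few accelerating sessions may let impaired mice catch up at every fixed speed. An identical battery does not protect you, since mutants can benefit more than controls. Neither do more animals, faster speeds or latencies below the cutoff.

1. Tabulate every mouse's motor tests, with ages and trial counts. Include the four-month sessions, as you cannot assume that the learning has faded.
2. Give the naive littermates the fixed-speed protocol as their first motor test, as near eight months as possible. This step matters most.
3. If there are too few, give the experienced mice a difficult, unfamiliar task, such as a rod that rapidly reverses direction. Rerun the familiar protocol that week, so that decline with age is not mistaken for an uncovered deficit.
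4. Plot each trial and each sex before pooling, because averages can bury a brief impairment.
5. Compare the outcomes. Normal performance in naive mice or on the new task supports preserved coordination and strengthens your cognitive interpretation. Impairment only there suggests compensation through practice, and movement then remains a possible contributor to the slow escapes.
6. If you need to demonstrate masking itself, randomise littermates to training or none and test them all at one age. Fit latency against genotype, experience and their interaction, and ask whether training narrows the genotype gap.

Until then, write, "Fixed-speed latencies did not differ detectably in mice with earlier accelerating rotarod experience; a compensated deficit remains possible."

Your mice may well be normal. The evidence for masking is narrow and lacks randomised training, and nobody can yet say from it how long the effect lasts. A reversing rod is also harder as well as newer, so failure there would not prove that practice was responsible.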